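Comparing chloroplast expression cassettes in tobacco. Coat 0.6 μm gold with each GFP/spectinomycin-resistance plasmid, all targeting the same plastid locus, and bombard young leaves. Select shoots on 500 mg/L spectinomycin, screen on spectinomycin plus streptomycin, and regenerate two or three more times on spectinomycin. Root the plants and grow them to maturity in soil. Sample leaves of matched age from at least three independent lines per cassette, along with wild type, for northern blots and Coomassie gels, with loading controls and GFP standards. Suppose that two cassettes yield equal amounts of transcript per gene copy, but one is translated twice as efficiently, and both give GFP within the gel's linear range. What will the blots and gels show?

Band intensity depends on the number of transgene copies as well as expression per copy, so residual wild-type plastid genomes deserve consideration. To erase a twofold difference, lines with the better cassette would need to be only about half transformed while the others were fully transformed. That is unlikely across three independent lines. Plastid genomes sort out rapidly during regeneration, and two or three further rounds on spectinomycin normally give homoplasmic tobacco. An occasional mixed line would stand out through low transcript as well as low protein, and could be checked by Southern blot or seed germination on spectinomycin.

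Spontaneous spectinomycin-resistant mutants are another possibility, but the streptomycin screen removes them, since the usual aadA marker confers both resistances. The shared insertion site and matched leaf age leave little reason for copy number or GFP turnover to differ between cassettes.

The northern blots should therefore show about equal GFP transcript levels for the two cassettes after correction for loading. The Coomassie gels should show a band near 27 kDa that is about twice as strong for the more efficiently translated cassette, as measured against the GFP standards. Wild type should show neither the transcript nor the GFP band.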